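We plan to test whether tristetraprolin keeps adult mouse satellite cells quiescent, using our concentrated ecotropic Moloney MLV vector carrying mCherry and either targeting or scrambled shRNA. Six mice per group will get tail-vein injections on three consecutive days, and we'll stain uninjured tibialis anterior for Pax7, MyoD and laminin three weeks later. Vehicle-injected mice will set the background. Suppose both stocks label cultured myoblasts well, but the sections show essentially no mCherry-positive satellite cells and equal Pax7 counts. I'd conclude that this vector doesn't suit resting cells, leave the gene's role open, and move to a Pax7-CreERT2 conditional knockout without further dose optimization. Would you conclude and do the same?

Moloney MLV reaches the host chromosomes when the nuclear envelope breaks down during mitosis. Cultured myoblasts divide readily, so good labeling there shows that the stocks are infectious and the reporter works. Satellite cells in uninjured adult tibialis anterior are overwhelmingly quiescent, and very few will divide during three days of injections. Waiting three weeks doesn't help, because the particles lose infectivity quickly. Essentially no labeling is therefore the expected result whatever tristetraprolin does.

Your reading of that result is appropriately cautious about the gene. Equal Pax7 counts say nothing about a knockdown that never happened, and neither scrambled shRNA nor vehicle controls can change that. The sections alone wouldn't establish why the vector failed, since particles given by tail vein must also escape clearance and cross the endothelium and basal lamina. But separating poor delivery from the mitosis requirement wouldn't alter your next step. A higher dose might improve exposure, yet the cells would still be resting, so you are right to reject dose optimization.

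The difficulty is that you would spend about eighteen mice and more than three weeks to reach a conclusion that already follows from the vector's biology. Even a few positive cells would be hard to interpret, because they would have been selected for having divided, which is the behavior you hope to attribute to knockdown. Injuring the muscle would permit transduction, but would turn the question into one about returning to quiescence. A lentivirus would remove the strict need for mitosis while leaving delivery to these cells uncertain. Pax7-CreERT2 avoids both obstacles, since tamoxifen can induce recombination in resting satellite cells within their undisturbed niche.

I would skip the MLV experiment and start the conditional knockout now. Use tamoxifen-treated Pax7-CreERT2 mice without the floxed allele as controls, so that effects of the driver or drug aren't assigned to the gene. Also confirm deletion in sorted satellite cells, and if it is poor, adjust the tamoxifen regimen before interpreting the Pax7 and MyoD staining.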